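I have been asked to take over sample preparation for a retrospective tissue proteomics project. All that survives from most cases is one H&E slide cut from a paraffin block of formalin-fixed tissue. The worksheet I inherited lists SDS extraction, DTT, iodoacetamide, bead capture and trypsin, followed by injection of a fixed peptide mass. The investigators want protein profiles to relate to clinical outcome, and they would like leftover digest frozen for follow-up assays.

That leftover digest is at risk. Reducing and alkylating an H&E extract directly could leave me as little as a fifth of the normal peptide amount, with eosin the likely reason. Fixed-mass injections would still give respectable protein lists, so I might never notice.

The remedy is to finish the SP3 protein washes before either reagent touches the sample. I'll de-crosslink in SDS and Tris alone, add ten times the protein mass in beads, and shake with 2.5 volumes of acetonitrile for 10 minutes. After rinsing twice with 70% ethanol and once with acetonitrile, I'll resuspend in 50 mM ammonium bicarbonate. Then come 10 mM DTT at 50 °C and 20 mM iodoacetamide at 22 °C in the dark, each for 45 minutes, followed by trypsin and peptide clean-up.

That should recover about what unstained tissue gives. The supporting evidence is narrow, though, so I'll rehearse both orders on expendable sections, with and without stain, and judge them by a fluorescent peptide assay.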